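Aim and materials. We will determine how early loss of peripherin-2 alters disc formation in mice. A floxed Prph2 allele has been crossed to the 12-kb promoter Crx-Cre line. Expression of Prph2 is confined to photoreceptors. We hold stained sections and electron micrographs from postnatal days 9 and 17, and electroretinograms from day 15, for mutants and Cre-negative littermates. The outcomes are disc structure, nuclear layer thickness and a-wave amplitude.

The standard analysis assigns differences between mutants and littermates to photoreceptors, which can mislead when Cre also removes a gene that other tissues need. Our driver recombines in the retinal pigment epithelium and parts of the brain. For an essential, ubiquitous gene, it can add whorls and systemic illness, and the 219-kb BAC-Crx-Cre would be the appropriate choice. Prph2, however, is a photoreceptor gene, and excising it where it is silent removes no protein. We will therefore keep this cohort and apply the standard analysis.

We will first verify loss of peripherin-2 on the stained sections. An observer masked to genotype will score connecting cilia and nascent discs at day 9, and measure outer nuclear layer thickness at matched positions at both ages. We will compare a-wave amplitudes at each flash strength, interpreting them alongside thickness to distinguish defective outer segments from missing cells. Measurements will be averaged within each mouse, and genotype differences will be estimated with litter as a blocking factor. We will attribute the defects to deletion in photoreceptors.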